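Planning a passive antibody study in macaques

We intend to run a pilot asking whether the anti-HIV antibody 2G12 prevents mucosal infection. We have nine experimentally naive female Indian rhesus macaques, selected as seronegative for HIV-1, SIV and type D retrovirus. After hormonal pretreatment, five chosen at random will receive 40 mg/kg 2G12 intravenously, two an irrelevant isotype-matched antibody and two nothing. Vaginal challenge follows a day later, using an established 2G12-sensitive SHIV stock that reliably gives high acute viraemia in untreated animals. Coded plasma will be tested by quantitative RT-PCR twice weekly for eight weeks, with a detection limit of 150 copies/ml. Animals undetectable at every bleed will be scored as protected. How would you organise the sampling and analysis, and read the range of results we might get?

Make infection status the primary endpoint, comparing the five treated animals with the four pooled controls by Fisher's exact test, and specify that pooling in advance. Collect plasma before infusion, at challenge and twice weekly as planned. Save serum for 2G12 concentrations and neutralisation titres, and test for seroconversion to a non-envelope antigen such as Gag at the end.

If all four controls become infected, five protected animals gives a two-sided p of about 0.008, and four gives about 0.048. Three gives about 0.17, which is encouraging but inconclusive. One or two would hint at partial protection, and none would argue against strong protection at this dose. Report exact intervals, since three of five is compatible with roughly 15–95% protection. An uninfected control would weaken every comparison considerably.

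For treated animals that become infected, plot individual curves and describe time to first detection, peak load and area under the curve. Delayed or lower viraemia would suggest partial activity, and sequencing the breakthrough virus can show whether it has lost the glycans that 2G12 needs.

Could an infection hide below 150 copies/ml? This stock normally produces viraemia orders of magnitude higher, lasting much longer than the gap between bleeds, and eight weeks allows time for delayed emergence as antibody declines. Consistently negative animals can therefore reasonably be scored as protected.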